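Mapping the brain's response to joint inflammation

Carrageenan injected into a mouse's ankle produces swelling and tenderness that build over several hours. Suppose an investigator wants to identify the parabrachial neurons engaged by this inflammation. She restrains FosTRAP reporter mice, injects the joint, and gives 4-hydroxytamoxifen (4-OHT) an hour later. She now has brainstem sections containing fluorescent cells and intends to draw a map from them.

Such a map would credit inflammation with cells that responded only to restraint and puncture. Both excite parabrachial neurons, and the CreER they induce remains available when early 4-OHT arrives. Subtracting saline counts cannot reveal which cells belong on the map.

Because inflammation outlasts the injection, waiting can separate the responses. Prepare five groups of habituated mice: carrageenan and saline, each followed by 4-OHT at two or five hours, and 4-OHT alone. Count at matched anatomical levels. For each animal, calculate parabrachial labeled-cell density divided by primary visual cortex density, having verified that treatment does not affect the latter. Select the interval at which saline falls close to 4-OHT alone while carrageenan remains clearly higher. This contrast matters more than total yield.

About five hours is the starting point for formalin in the central amygdala, but support is limited, and another irritant or region needs its own check. Oil vehicles also change the timing. A shorter interval is appropriate if activity is not sustained or the immediate response is the subject.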